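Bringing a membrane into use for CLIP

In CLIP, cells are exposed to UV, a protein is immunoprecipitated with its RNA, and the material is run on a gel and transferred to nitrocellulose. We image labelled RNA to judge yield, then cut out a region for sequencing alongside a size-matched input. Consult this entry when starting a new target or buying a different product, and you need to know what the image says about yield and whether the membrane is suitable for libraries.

Counting the whole smear as crosslinked RNA can overstate yield, because nitrocellulose may retain non-crosslinked RNA too. Expect somewhat less than a tenth of the signal, and sometimes a fifth or more. These estimates have a narrow basis, so measure your own product. Steps 1 to 3 matter most.

1. Immunoprecipitate each target from equal amounts of crosslinked and non-crosslinked cells, and substitute biotinylated cytidine for the RNA adapter at ligation. The untreated sample reveals what survives without UV.
2. Run the pair on one gel, transfer to the intended library membrane, and detect by chemiluminescence. If changing products, divide the samples between both, so that only the membrane differs.
3. Quantify the excision region in both lanes at one unsaturated exposure, since saturation compresses differences. Subtract local background and calculate R = crosslinked / non-crosslinked. The UV-independent fraction is approximately 1/R.
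4. Follow up when R is below about five, a rule of thumb only. Suspect the membrane if another product lowers the non-crosslinked signal. Suspect crosslinking or recovery if neither lane is strong.
5. Screen input libraries for foreign sequences. RNA carried by the membrane itself mainly enters inputs, which receive adapters only after transfer. This is a separate test because a product with little contamination can have high retention.
6. Make libraries on both products before rejecting a membrane or dataset, because visible background generally has little effect on eCLIP enrichment. Compare peak fold-enrichment over size-matched input, recovery of significant peaks, and enrichment of repetitive and abundant RNA families.
7. Judge those comparisons against replicates on a single membrane, which show ordinary variation. Similar agreement means retention is unlikely to be distorting the results. This reassurance may not hold without input normalization.
8. Record the product and R, because the non-crosslinked remainder varies by product. In write-ups, state that transfer enriches for crosslinked RNA.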